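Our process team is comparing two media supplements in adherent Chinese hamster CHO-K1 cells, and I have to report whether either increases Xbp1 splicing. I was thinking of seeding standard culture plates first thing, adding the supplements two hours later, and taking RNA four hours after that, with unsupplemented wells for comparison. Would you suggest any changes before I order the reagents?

I would seed a full day before supplementing. Replating alone makes mouse MC3T3-E1 cells splice Xbp1, peaking around 6 hours and subsiding by 24. Whether CHO-K1 cells do likewise is not established, but such a background could obscure a supplement's effect.

If you need one-day runs, first compare unstimulated cells six hours after plating with a subconfluent sister culture plated a day earlier, using your usual plates and harvesting both together. More splicing in the newer culture indicates that passaging is raising your baseline. Until you have that answer, schedule two days.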